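A pharmacologist who replaces an inhibitor every day expects its target to stay inhibited. In zebrafish larvae bathed in flavopiridol, however, the phosphate marks that the drug suppresses can be back to normal within days, possibly through feedback that raises the amount of kinase. The suppression is seen by sampling early.

Fly electrophysiologists meet something similar when they step up a voltage until a seizure occurs. Mild early pulses seem to protect certain genotypes against stronger ones, for reasons still unproven. Their apparent resistance can vanish when fresh flies are started at a high voltage.

Both effects are clearest before the subject has a history with the stimulus.

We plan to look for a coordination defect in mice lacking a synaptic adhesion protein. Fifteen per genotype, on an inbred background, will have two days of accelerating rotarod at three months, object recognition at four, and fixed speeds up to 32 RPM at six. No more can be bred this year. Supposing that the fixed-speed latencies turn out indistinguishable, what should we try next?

By six months these mice, too, have a history with the stimulus. Their accelerating sessions stand where the mild pulses did, and a normal latency could be as deceptive as the restored phosphate marks. We might abandon a real phenotype. But fresh animals are unavailable, and turning up the speed may not help, so the freshness must come from the task.

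A few earlier sessions, identical for both genotypes, may let mutants compensate at every speed of another protocol. Try two trials on a rod that rapidly reverses direction, and rerun the familiar test that week so that ageing isn't mistaken for unmasking. A deficit on the reversing rod alone would suggest compensation without proving it, since that task is also harder, and the approach rests on one mutant line. Whatever happens, describe the fixed-speed null as obtained in rotarod-experienced mice.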